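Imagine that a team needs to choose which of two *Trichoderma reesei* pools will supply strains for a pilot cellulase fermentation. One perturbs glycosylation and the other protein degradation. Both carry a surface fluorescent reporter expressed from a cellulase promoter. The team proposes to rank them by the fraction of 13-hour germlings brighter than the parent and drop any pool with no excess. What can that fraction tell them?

Let p be the fraction of hypersecretors, s(t) their probability of exceeding a brightness threshold at time t, and b(t) that probability for ordinary cells. The bright fraction is

F(t) = p·s(t) + (1 − p)·b(t).

If ordinary cells behave like a marker-matched parent, subtracting that control gives

F(t) − b(t) = p·[s(t) − b(t)].

Zero excess therefore means either that hypersecretors are absent or that they look ordinary at that time. The second can happen at 13 hours in libraries targeting these pathways, for reasons still unsettled. The early fraction cannot safely rank the pools.

The team needs another sampling time. It should induce both pools and the control on cellulose for 72 hours, digest the walls and compare size-gated protoplasts, which can keep their fluorescence and show a brighter subpopulation.

A late excess still does not prove secretion, and sorting has no established advantage over random picking. The team should regenerate about 20 bright and 20 random clones per pool, assay them in flasks against the control, and choose the pool supplying the best confirmed producers.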